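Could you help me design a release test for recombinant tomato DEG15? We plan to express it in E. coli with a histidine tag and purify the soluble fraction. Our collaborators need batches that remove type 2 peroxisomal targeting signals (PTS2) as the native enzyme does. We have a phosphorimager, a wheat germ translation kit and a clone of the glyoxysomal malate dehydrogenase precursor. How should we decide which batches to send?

You want to certify a selective activity, so consider how selective the test material is. A substrate that almost any enzyme can convert gives the right product whether or not the enzyme recognises anything. The outcome is then set by the substrate's own weak spot.

The clone you have encodes such a substrate. The malate dehydrogenase junction is so susceptible that even an unrelated cysteine endopeptidase cuts it correctly. So does bacterially made DEG15 acting as a general protease, while leaving other PTS2 precursors intact. For tomato this is only a suspicion, but you could ship batches with no specific activity at all.

Malate dehydrogenase cleavage in vitro does not demonstrate native processing, so base release on thiolase and glyoxysomal citrate synthase precursors. Translate them with radiolabel, clear them at 50,000 × g for 20 minutes, and mix 10 µL of each with 10 µL of fresh enzyme. Incubate at 30°C for three hours and overnight, comparing 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA. The assay still needs validation, ideally with plant-derived dimer, and every bacterial batch may fail despite the cofactors. Send only those that convert both precursors to discrete mature-sized bands absent from buffer-only and inactive-enzyme controls.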